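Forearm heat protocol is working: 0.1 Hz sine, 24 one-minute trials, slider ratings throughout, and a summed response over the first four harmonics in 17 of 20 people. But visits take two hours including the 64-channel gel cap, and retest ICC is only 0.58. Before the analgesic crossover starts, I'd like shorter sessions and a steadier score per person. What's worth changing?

I'd cut electrodes first, since the trials take only 24 minutes. Rescore your data using about ten channels around your response peak, plus mastoids and an eye channel. If the score and ICC hold with that reference, switch.

For steadiness, average trials in time and take noise-subtracted amplitude at 0.1 Hz alone over a fixed cluster. Heat drives that frequency even without rating, while the slider can add harmonics, so check whether dropping them improves your ICC. Then compare odd and even trials. Poor agreement suggests noise, so tackle sweat drift. Good agreement suggests day-to-day variation, so standardize skin temperature, thermode sites and visit time.

Keep all 24 trials, but pilot some without the slider. Include a harmonic only if it persists there, and score it from those trials. Add a brief visual tracking control, because a sedating analgesic could lower the score through attention or movement.

If that falls short, averaging two visits per condition should lift 0.58 to about 0.73.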